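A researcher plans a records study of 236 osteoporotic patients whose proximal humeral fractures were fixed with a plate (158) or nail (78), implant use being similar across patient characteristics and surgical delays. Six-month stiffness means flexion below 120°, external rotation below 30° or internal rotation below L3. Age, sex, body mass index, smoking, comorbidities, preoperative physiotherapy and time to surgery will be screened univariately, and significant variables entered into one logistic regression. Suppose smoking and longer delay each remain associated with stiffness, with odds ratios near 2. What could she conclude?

Implant choice is the first candidate for confounding, since plates and nails disturb different tissues. To explain odds ratios near 2, it would need to be strongly related both to stiffness and to smoking or delay. Its similar use across those characteristics makes that unlikely.

Fracture severity is less well covered. Complex fractures may wait longer for surgery and also stiffen more, while univariate screening can omit other modest confounders. Explaining a doubling entirely would take substantial links with both exposure and outcome. Nothing given indicates an imbalance that large, although partial confounding is plausible, especially for delay, and fracture classification would be worth extracting.

The stiffness definition is also broad, since failing any one movement counts, and some older patients may already have had limited reach. Unless that differs markedly by smoking or delay, it mainly makes the outcome common, so the odds ratios will exceed the corresponding risk ratios.

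She could conclude that, among these surgically treated osteoporotic patients, smoking and longer delay are each associated with roughly twice the odds of six-month stiffness, adjusted for the variables in the model and for the delay contrast used. They are reasonable markers for closer follow-up, although the study would not prove that quitting or earlier surgery prevents stiffness.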